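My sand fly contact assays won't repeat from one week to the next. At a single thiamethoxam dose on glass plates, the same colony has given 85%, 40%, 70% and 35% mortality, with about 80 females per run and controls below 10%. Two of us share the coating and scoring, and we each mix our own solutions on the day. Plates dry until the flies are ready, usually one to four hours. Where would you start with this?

I'd start with drying time. Thiamethoxam can crystallise as the deposit ages, changing how much the flies pick up, so one-hour and four-hour plates may behave like different doses. Sampling error with 80 females is only about 11 points either way, so your swings are real.

First, line up the four runs against drying time, who mixed and coated, and who scored. Two high and two low results could also simply be the two of you. These are the fixes, in priority order:

- Give every plate the same drying time. Coating the day before and drying for 24 hours in the dark at steady humidity frees you from the flies' schedule.
- Share one stock and coating method. Weigh at least 10 to 20 mg, freeze aliquots in tightly capped amber glass, and warm them before opening. Spread the same volume over the same area.
- Agree what counts as dead. Neonicotinoids leave twitching flies that people score differently, so use inability to stand or fly, and read at 24 and 48 hours.
- Standardise the flies. Use non-blood-fed females aged three to five days, with the same exposure time, temperature and time of day.

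To separate the causes in one session, each make your own solution and coat plates timed to have dried for one, four and 24 hours at exposure. Test two plates of 20 flies per combination from one cohort, which takes 240 plus controls, and both score everything blind. A trend with time points to drying, a gap between your plates to preparation, and different counts of the same cups to scoring. If everything agrees, suspect weekly variation in the flies or room.

If it still wanders, try adding a fixed amount of MERO to limit crystallisation, checking that the flies tolerate it alone and resetting the dose, since potency will probably rise. Your dose also sits mid-curve, where small changes move mortality most, so four or five doses will compare better across weeks.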